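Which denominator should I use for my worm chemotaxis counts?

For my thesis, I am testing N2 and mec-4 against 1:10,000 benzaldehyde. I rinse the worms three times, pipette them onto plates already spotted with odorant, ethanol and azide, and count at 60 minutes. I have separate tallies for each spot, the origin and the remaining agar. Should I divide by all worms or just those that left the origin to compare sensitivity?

Divide by the worms trapped at the two spots, but first rerun with a different schedule. Rinsed mec-4 worms stay in clumps for about a quarter of your hour. N2 gets a fresh gradient, while the mutants set off after the benzaldehyde has partly evaporated and spread. No denominator repairs that, and simply counting later won't either.

Plate both strains on unseeded agar with nothing spotted, wick off the liquid, and allow 15 minutes for dispersal. Only then add 1 µL of odorant and, opposite it, 1 µL of ethanol. After 5 more minutes, put 1 µL of 1 M sodium azide on each spot. Holding it back avoids catching wanderers before there is anything to smell.

Keep everything at 18–22°C for one fixed duration over 2 hours. Count paralyzed worms in equal fields and take (odor − control)/(odor + control), also noting the fraction trapped.

The size of the bias is unmeasured, and these timings come from one allele. Watch a pilot plate, and lengthen the wait for both strains if necessary.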